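A mouse with poor coordination soon falls from a rotating rod. After earlier sessions, however, such mice can stay on as long as normal ones, possibly because practice lets them compensate. More generally, a measurement made at the first encounter with a challenge may overstate what that challenge does after many encounters.

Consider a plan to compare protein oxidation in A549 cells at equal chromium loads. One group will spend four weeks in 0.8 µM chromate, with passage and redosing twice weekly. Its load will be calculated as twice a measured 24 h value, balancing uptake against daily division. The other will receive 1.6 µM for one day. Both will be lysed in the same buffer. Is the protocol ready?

The calculation applies a beginner's measurement to veterans. The one-day cells correspond to untrained mice and the passaged cells to practised ones, although nothing like learning need be involved. If early uptake isn't sustained, the calculated load will be too high, and a difference in dose will be reported as tolerance.

In A549 cells this error can be five- to sevenfold. Chronic chromium can level out at about a third of the 24 h figure, even though dosing continues and growth slows. The evidence is narrow and the explanation unsettled.

The protocol should therefore begin with two weeks of chronic exposure and weekly chromium measurements. A one-third ratio would put the matching acute dose near 0.28 µM. Bracket this with 0.1, 0.2, 0.35, 0.5 and 1 µM at the chronic harvest density, interpolate, and check the match in sister cultures at week four.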